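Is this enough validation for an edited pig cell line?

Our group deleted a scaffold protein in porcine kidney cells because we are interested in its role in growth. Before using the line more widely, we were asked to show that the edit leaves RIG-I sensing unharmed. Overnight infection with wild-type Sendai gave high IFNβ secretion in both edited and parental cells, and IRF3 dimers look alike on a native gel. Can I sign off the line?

Best answer: Not yet. Your test would catch the loss of a core component such as MAVS. However, cells missing a partial contributor can give exactly those results with wild-type Sendai and still respond poorly to other RIG-I triggers. The viral interferon antagonists may be responsible, although the mechanism is unsettled.

Put most of your effort into changing the trigger. Run your current virus beside established C-deficient or V-deficient Sendai, keeping dose and timing equal. Include an unrelated RIG-I stimulus, such as a vaccine strain of Newcastle disease virus, and transfect in vitro-transcribed double-stranded RNA, which brings no viral proteins along. Transfected long poly I:C will tell you about MDA5.

Next, read IL-6, IFNα and IFNβ from every condition, beginning with any medium you saved. IL-6 may be low even where interferon was normal. If so, confirm the NF-κB problem by DNA binding or IκBα mRNA, and score it separately.

Then look at IRF7, since your IRF3 dimers cannot vouch for it. Track IFNα transcripts and secreted protein from the first few hours, because a transcript gap can flip by 24 hours. In mice the IRF7-dependent subtypes are those other than α4, but do not assume pig numbering corresponds. If resting IRF7 is scarce, express it equally in both lines. Divide each phospho-IRF7 signal by total IRF7 at time zero, as stimulation degrades the protein.

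Finally, put the scaffold back and test for rescue with whichever trigger showed a deficit. Check too whether the edited cells restrain viral replication less well.

Rescuable deficits with several triggers mean that your edit affects the pathway. If everything is normal, sign off for this cell type, allowing for redundancy. The warning rests on limited work with TRAF6 in mouse fibroblasts, so these comparisons are how you learn whether pig cells behave similarly. Meanwhile, record only unchanged IFNβ and IRF3 dimers under your tested conditions.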